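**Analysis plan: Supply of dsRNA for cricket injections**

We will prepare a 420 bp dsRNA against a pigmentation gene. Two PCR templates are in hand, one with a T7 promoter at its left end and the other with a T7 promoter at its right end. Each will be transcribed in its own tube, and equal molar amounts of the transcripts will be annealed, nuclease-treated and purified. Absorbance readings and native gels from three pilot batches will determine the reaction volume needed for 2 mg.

These yields will come from polymerases moving in one direction along each template, followed by annealing. A severalfold loss arises in vitro when two promoters face each other on the same DNA, probably through polymerase interference, and that calls for outward-facing promoters with separate target copies. Our templates each carry one promoter and are transcribed apart, so no redesign is needed. We will calculate micrograms as A260 × 46.5 × dilution factor × volume in mL, multiply by the full-length fraction, and scale both reactions proportionally to reach 2 mg.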